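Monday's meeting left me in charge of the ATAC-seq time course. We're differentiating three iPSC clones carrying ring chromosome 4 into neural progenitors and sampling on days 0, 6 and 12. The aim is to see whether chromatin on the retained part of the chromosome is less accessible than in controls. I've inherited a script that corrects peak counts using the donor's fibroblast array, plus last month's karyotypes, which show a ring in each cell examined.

Peak counts depend on how much DNA is there, so a newly deleted segment would look like closed chromatin. Do I know what these rings contain now? I don't. Rings can interlock or become dicentric after sister chromatid exchange, then break. That can happen in iPSCs however steady the fibroblasts were, and a shortened ring still gets scored as a ring. Above all, I need DNA from each clone at each harvest.

First, I'll start from the earliest vials and set aside cells at every collection, before transposition. One clone can't vouch for another.

Second, I'll put that DNA on SNP copy-number arrays and lay each profile against the donor's.

Third, I'll turn each segment's log2 ratio L into C = 2 × 2^L, checking scatter and compression where I already know the dosage. For a simple single-copy loss, 2 − C tells me roughly what share of cells is affected.

Fourth, I'll replace the script's donor table with one table per sample. Segments count as one or two copies only if they fit within noise. I'll use continuous values for those in between and tag gains separately.

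Fifth, I'll look at heterozygosity. If chromosome 4 has two copies but is homozygous end to end, the normal homologue has duplicated, and that sample can't tell me about ring chromatin. I'll also scan for extra chromosomes, particularly 12 and 17.

Sixth, I'll reread the karyotypes for markers that might be ring fragments. Finding none won't clear a clone, and the matched array wins any dispute over bulk dosage.

What's known comes from few donors, and I can't say how this ring will behave during differentiation. My own arrays across the three days will show that. Wherever they confirm the donor's breakpoints, I can keep using them.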